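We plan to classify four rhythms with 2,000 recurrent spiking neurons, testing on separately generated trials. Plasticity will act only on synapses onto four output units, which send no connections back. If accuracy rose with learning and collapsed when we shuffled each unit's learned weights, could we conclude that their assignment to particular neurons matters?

Overfitting is the obvious concern, but your separate test trials cover it.

This does resemble experiments in which one change breaks two things. Trimming a protein's tail can reduce both its affinity for a partner and the phosphorylation needed for binding, exaggerating the affinity loss. Similarly, shuffling learned recurrent inhibition can leave some neurons under-inhibited, probably destabilising the network and inflating the apparent value of its wiring.

That requires the shuffled weights to help govern recurrent activity. Yours lie entirely downstream, so the network will produce the same spikes before and after. Each output unit also keeps its own set of weight values.

Go ahead with the shuffle. Repeat it over several permutations, score the same test trials, and read a consistent collapse as showing that the assignment matters.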